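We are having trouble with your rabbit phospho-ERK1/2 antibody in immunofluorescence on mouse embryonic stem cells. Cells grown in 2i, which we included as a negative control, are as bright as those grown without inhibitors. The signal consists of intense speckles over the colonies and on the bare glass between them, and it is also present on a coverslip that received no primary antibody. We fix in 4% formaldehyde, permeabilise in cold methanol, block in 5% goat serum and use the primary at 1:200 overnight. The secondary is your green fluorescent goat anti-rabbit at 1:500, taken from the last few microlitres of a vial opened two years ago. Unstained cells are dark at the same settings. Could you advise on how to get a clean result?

The speckles are almost certainly aggregated secondary antibody. They appear without primary and on bare glass, and the dregs of an old vial are where precipitate collects. They would also mask any difference between your two conditions.

Please use a fresh vial. Spin it at 12,000 g or more for 10 minutes at 4°C, pipette from the top, and dilute to between 1:500 and 1:1,000 just before use. Incubate for an hour at room temperature in the dark, then wash three times for five minutes, keeping the coverslips wet throughout. Particles in the goat serum can also trap antibody, so prepare fresh block and pass it through a 0.22 µm filter.

Before repeating the experiment, compare old and new secondary on coverslips without primary. If only the old one gives speckles, discard it. If both do, replace the wash buffers and try filtered 3% IgG-free BSA as the block.

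Phospho-ERK in untreated ES cells can be weak and patchy, so include a positive control, such as cells washed out of 2i and given 25 ng/ml FGF2 for 10 minutes. Fix immediately, because the phosphorylation is quickly lost, and set your exposure on this sample. You should see diffuse cytoplasmic and nuclear staining, with the 2i cells close to background if fixed within four hours of feeding. Later on, the CHIR99021 in 2i can let phospho-ERK return. This may not happen in every line, so check against cells given 1 µM PD0325901 alone in serum/LIF.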